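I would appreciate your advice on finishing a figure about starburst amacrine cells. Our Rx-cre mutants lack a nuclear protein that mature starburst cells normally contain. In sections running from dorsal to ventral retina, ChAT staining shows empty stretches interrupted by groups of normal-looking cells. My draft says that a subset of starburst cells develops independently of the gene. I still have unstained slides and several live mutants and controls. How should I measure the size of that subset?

Groups of normal cells can descend from progenitors that Rx-cre missed. Its deletion can be patchy along your cutting plane yet complete nasally, so the subset may not exist.

First, double-label your slides for ChAT and the nuclear protein. Only starburst cells without the protein support your draft. Next, collect eyes with side and orientation recorded, and stain wholemounts for both. Check where the protein disappears, as the nasal preference rests on one colony. If nasal retina is fully deleted, compare it with equivalent control fields and report it apart from the other quadrants.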